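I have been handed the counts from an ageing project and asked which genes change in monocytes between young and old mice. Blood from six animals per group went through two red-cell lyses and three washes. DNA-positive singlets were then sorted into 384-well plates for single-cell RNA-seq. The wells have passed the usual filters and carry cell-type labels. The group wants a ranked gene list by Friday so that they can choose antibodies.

My first instinct is to compare ages directly and dismiss any haemoglobin-rich wells as oddities. But red cells that survive lysis have no nucleus, so they can slip through the DNA gate beside a monocyte. Roughly 40% of passing wells could carry globin, some heavily. Deleting them would waste cells, while ignoring them could make uneven carryover look like ageing. That estimate rests on little evidence, so I need my own.

I will average log(CPM + 1), where CPM means counts per million, over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt in every well, and record globin's fraction of the counts. Cutting the score histogram at its valleys will give me tiers. Without valleys, I will keep the continuous score.

Every clear monocyte with enough non-globin reads stays in. My model becomes expression ~ age + tier, with tier categorical and mouse as a random effect. Before sending the list, I will tabulate tiers by age, mouse and plate, and check that the leading hits hold in globin-free wells.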